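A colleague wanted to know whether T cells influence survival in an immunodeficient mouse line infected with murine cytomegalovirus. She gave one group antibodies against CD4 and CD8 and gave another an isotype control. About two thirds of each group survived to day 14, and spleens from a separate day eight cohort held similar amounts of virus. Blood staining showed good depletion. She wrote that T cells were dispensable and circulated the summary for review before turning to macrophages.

Most people would begin with the same two groups, but these measure only the net effect of losing both subsets. T cells can cause damage and hold one another in check, and animals with neither subset can survive significantly better than animals with just one. Similar early viral loads also leave later clearance untested. The review recommended the following repeat.

1. Run isotype, anti-CD4, anti-CD8, and combined groups at the same time. This is the essential change.

2. Power the single depletions. With two thirds of controls surviving and three corrected comparisons, 80% power takes roughly 25 mice per group for a fall to 20% survival, or 70–80 for a fall to 40%.

3. Reserve a few mice to verify depletion in the affected organ and preserved numbers of the untargeted subset.

4. Keep depleting through recovery, weigh daily, and measure tissue virus near three weeks. Those late samples represent only survivors.

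5. Test each depletion against control by log-rank at 0.05/3. Compare combined with single depletions too, correcting for those tests.

6. Using surviving proportions S, estimate the interaction as S(both depleted) − S(CD4 depleted) − S(CD8 depleted) + S(control). For its approximate standard error, add S(1−S)/n across the four groups, where n is group size, and take the square root.

7. Continue if any depletion shifts survival either way. If only weight recovery or clearance changes, investigate disease resolution. Stop only when all three confidence intervals exclude worthwhile effects.

8. If a single depletion is worse than the combination, replicate it and measure injury alongside virus. More injury without more virus suggests immune-mediated damage. Measure early IgG and circulating interferon gamma before naming a mechanism, since CD4 depletion can lower both.

The review added that the reversal rests on one immunodeficient model, and that elsewhere combined depletion can be the most lethal treatment. Her four groups will let her check which applies.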